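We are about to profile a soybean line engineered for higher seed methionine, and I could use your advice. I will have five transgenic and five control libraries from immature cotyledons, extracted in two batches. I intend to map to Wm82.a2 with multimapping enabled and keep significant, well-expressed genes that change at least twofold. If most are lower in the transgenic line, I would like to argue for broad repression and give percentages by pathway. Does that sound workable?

Up to about a third of your lower list could be ribosomal DNA segments annotated as genes. They clear cutoffs like yours and fall almost wholly on one side, so count them before arguing for repression.

1. BLAST all hits against known nuclear and organellar rRNAs, checking ambiguous matches by eye. Ribosomal protein genes yield real mRNAs and belong in their own class. If there are no matches, proceed as you intended.
2. Otherwise, compute rRNA-matching reads over total reads per library, with no read counted twice. Plot this by genotype and batch, and inspect outliers.
3. A batch difference within a genotype implicates handling. A genotype difference needs an independent assay before you assign a cause, so extract fresh RNA from both in parallel, omitting poly(A) selection and rRNA depletion.
4. If the fractions vary, try excluding the rDNA models before normalizing and retesting, though whether other genes benefit is unknown.
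5. State the higher and lower totals with and without rDNA. Base pathway percentages on the latter, and pursue the repression argument only if the excess of lower genes remains.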